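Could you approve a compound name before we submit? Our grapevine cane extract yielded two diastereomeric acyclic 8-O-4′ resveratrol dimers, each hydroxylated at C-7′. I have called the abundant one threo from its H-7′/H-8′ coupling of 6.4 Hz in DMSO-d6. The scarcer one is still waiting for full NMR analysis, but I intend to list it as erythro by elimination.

Submitting now could put both names on the wrong compounds, because erythro also gives a little over 6 Hz in DMSO-d6. ROE cannot decide it either. Measure both carbon spectra under the same conditions and find C-7′ and C-8′ using HSQC and HMBC. Threo should have both signals higher by roughly 0.5–1 ppm. Then read the H-8′ doublets in acetone-d6, expecting around 7.0 Hz for threo and 5.8 Hz for erythro. Evidence for that check is limited, so keep the names tentative unless it agrees with the carbons.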